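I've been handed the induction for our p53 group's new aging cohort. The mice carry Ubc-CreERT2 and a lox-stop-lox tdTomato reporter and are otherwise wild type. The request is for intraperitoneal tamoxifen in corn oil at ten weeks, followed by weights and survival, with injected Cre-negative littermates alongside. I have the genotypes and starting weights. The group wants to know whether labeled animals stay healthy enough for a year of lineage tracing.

Does the route need changing? I would move to subcutaneous dosing if the induced allele left p53 primed, because tamoxifen in oil in the abdomen can then injure the gut in mutants alone and make a survivable genotype appear lethal. Here, though, recombination only turns on a fluorescent protein, and p53 regulation is normal. That makes this an ordinary line, with no sensitizing allele for the injection to interact with. I'll inject intraperitoneally under our approved protocol, monitor weights, confirm labeling and compare with the littermates as requested.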